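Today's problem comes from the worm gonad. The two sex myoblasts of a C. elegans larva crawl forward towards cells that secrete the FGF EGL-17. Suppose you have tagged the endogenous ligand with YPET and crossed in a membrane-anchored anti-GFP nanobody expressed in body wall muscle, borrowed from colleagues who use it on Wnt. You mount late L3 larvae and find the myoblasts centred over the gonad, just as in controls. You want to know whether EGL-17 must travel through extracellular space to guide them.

Most people would first compare positions and declare dispersal unnecessary. But that assumes the trap caught something. This nanobody, Morphotrap, works for Wnt yet captures no visible EGL-17::YPET, despite the compatible tag. Nobody knows why.

So give the muscle the ligand's own receptor. Choose EGL-15(5A), because 5B serves the other FGF, LET-756. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour, and cross it to your tagged strain carrying a myoblast membrane marker.

Now, before you score anything, look by spinning disk, subtracting gut autofluorescence. Ligand should decorate muscles near the source only when the receptor is there. That is established for mNeonGreen, so check it for YPET. Check that the muscles look healthy too.

Then score both myoblasts. Expect about half to be misplaced, mostly too far back, because depletion is partial and a little ligand can suffice. Finally, measure ligand inside correctly positioned cells only, since distance affects uptake, and compare with stage-matched controls by Mann–Whitney test. With capture and depletion shown, your phenotype means something.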